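A label adds bulk, charge or greasiness, and can alter one of a protein's interactions while routine quality checks stay normal.

Yeast cells look largely healthy when their structural protein Shs1 carries a fluorescent protein on its tail. Nevertheless, Shs1 acquires much less of the chemical modification called acetylation. The reason is unknown, and a small tag apparently interferes too.

Human TRPM2, an ion channel, is delivered properly to the membrane with three antibody-recognition tags at its end, but its currents are greatly reduced, probably through disturbance of a nearby domain. Neither protein is protected by having its label at a terminus. Bear this in mind when booking a job like the following.

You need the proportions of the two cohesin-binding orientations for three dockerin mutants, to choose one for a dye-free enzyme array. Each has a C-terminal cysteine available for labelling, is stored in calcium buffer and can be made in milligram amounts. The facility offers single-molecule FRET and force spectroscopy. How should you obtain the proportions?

FRET would put another label on another tail. Tight binding would reassure you as healthy cells or membrane delivery might, but it can persist through one orientation while the dye destabilizes the other. Your chosen mutant could look far more selective than it will be in the array.

A weak mutation plus dye can remove a peak that labelled wild type retains, even when that orientation is the unlabelled mutant's favourite. We therefore advise force spectroscopy on unlabelled mutants, with their labelled counterparts in the same assay before you trust any FRET fractions. Supply site-specific tethers and a known marker domain on each partner. We keep traces showing both markers unfolding, classify each whole trace, and report the proportions for the unlabelled protein.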